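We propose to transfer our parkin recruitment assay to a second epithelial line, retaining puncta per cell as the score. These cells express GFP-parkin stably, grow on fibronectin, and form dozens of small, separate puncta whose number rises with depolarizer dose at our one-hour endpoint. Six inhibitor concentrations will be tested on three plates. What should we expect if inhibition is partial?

Review: Taking an object count into new cells raises the question of whether the objects still stand for amounts. They cease to do so when material coalesces, since a mass can gain or lose contents and remain one mass. In lines that collect parkin into one or two large puncta, counts can thus overlook partial inhibition, and total area and punctum-to-cytoplasm intensity are needed.

The proposed line behaves otherwise. Its puncta stay distinct at the chosen endpoint, and their number follows the strength of the stimulus. These are the conditions in which counting works. Expect partial inhibition to give counts between those of the unstimulated and fully stimulated controls, falling as the inhibitor concentration rises. I recommend proceeding with the existing score.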